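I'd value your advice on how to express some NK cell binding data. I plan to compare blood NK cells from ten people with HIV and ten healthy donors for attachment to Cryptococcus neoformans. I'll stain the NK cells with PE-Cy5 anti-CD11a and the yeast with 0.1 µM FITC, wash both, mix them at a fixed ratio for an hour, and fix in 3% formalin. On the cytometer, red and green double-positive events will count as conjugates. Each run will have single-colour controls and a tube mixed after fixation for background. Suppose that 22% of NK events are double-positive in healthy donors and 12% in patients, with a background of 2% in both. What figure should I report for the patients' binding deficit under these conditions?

Let's ask what else each reagent does. FITC modifies amines on the yeast, so it could alter ligands or viability. However, 0.1 µM is very light labelling, the capsule and wall are mostly polysaccharide, and washing removes free dye. We would need extensive modification, affecting the donor groups unequally, to distort their ratio. That is unlikely.

Anti-CD11a binds LFA-1 and, depending on the clone, can block it. That would worry us with ICAM-bearing tumour targets, but the yeast has no ICAM, and NK recognition of Cryptococcus relies on other receptors, including NKp30. Provided the NK cells are purified, since other leukocytes also carry CD11a, the label is reasonable.

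Formalin could trap chance contacts, which our tube mixed after fixation would not fully capture. Stable bridging needs sustained close contact, though, and even two extra background points would only move the deficit from 50% to about 56%.

So we subtract the measured background, giving 20% specific conjugates in healthy donors and 10% in patients. We report a 50% relative reduction in conjugate formation, or 10 percentage points, with the raw values alongside. The uncorrected figure of 45% slightly understates the deficit.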